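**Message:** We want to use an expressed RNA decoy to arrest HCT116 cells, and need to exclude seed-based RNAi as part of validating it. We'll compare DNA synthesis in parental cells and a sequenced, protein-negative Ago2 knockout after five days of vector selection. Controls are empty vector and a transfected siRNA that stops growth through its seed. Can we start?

**Reply:** Most people would ask about leftover Ago2, but your knockout is verified at both gene and protein level.

My concern is that one member of a group is being removed to test the entire group's work. When the others cover for it, nothing changes. In nematodes, silencing one neuron type can leave odour learning intact, whereas silencing it along with others nearly abolishes learning, probably because those neurons compensate for one another.

Ago2 has three relatives that can repress through a seed. If they sustain the arrest, you would approve a decoy that really acts through RNAi.

Your siRNA won't settle this, because a transfected siRNA can lose its effect in Ago2-null cells where expressed shRNAs remain active. Prolonged expression may favour loading into the relatives, though that is unproven and not every lab sees the mismatch. Check by putting two known seed-acting shRNAs and a scrambled control through the decoy's vector and five-day selection in both genotypes. Read those first. Persistent arrest argues against RNAi only if both shRNAs stop working. If they don't, remove Ago1 and Ago3 too, measure Ago4, and repeat the controls.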